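Dear student,

A hasty reader, seeing extra RNA on a mutant of the immune sensor RIG-I, might conclude that it captures viral RNA at least as well as normal. Yet RNA from this mutant, which cannot hydrolyse ATP, barely stimulates reporter cells. The sensor is probably stuck on plentiful host RNA instead.

The drug transporter OCT1 offers another surprise. A second substrate, added outside cells to speed the export of a first, can hold it back, possibly by entering and competing for the exit. In each case, a bystander seems to occupy what the molecule of interest needs.

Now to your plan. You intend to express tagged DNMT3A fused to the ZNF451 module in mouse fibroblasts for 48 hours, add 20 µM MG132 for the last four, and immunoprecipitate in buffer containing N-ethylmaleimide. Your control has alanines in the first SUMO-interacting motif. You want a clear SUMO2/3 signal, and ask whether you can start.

One step acts on bystanders throughout the cell, and whatever they retain is unavailable to your target. With the proteasome stopped, other proteins hold SUMO2/3 as host RNA is thought to hold RIG-I. Your fusion could go short, and you might decide that the module works badly in mouse cells. The analogy cannot settle this, because the drug could also rescue modified DNMT3A from destruction.

Make untreated cells your default. MG132 can lower modification of a p53 fusion, probably by reducing free SUMO2/3, although laboratories disagree and your construct needs its own test. Run vehicle and drug side by side, measuring SUMO2/3 per tag, total fusion and free SUMO2/3. Depletion should lower the first and last while sparing the total. Before starting, also mutate the second SUMO-interacting motif in your control. With only the first changed, it may still modify its target.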